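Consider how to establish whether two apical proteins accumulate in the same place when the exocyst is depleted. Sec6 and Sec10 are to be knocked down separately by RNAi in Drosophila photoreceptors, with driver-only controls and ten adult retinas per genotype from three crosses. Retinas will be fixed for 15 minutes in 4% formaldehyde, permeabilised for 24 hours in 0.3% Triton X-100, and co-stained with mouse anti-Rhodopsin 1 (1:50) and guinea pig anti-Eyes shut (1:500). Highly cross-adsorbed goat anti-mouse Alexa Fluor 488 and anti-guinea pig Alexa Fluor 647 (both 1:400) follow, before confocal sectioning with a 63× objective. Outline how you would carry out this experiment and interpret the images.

Start with where each protein belongs. Rhodopsin 1 is a membrane protein of the R1–R6 rhabdomeres, whereas Eyes shut is secreted into the space between the rhabdomeres. The exocyst tethers secretory vesicles to the plasma membrane, so any cargo that depends on it should build up in the cell body after knockdown.

Rear all genotypes under the same temperature and lighting, dissect age-matched adults, and stain them in parallel. Add phalloidin in a spare channel to mark the rhabdomeres, and include single-primary and secondary-only samples. Collect sequential, unsaturated z-stacks at matched depths with identical settings. The different host species, cross-adsorbed secondaries and widely separated dyes leave little room for false overlap.

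Could a day in Triton after a short fixation wash the cargo out? That would require much of it to have escaped cross-linking, but formaldehyde enters a dissected retina quickly, and this mild detergent generally leaves fixed proteins in place. The long wash also helps antibodies penetrate and removes fluorescent eye pigment. Controls receive the same treatment, so the protocol can stand.

With genotypes concealed, outline the R1–R6 cell bodies, excluding the rhabdomeres and the space between them. Identify accumulations in each channel and measure the fraction that contain the other protein, in both directions. Use single sections or three-dimensional objects, since projections superimpose structures from different depths. Estimate chance overlap by shifting one channel within the cytoplasm, treat each retina as one replicate, and check that the three crosses agree.

Separate puncta would mean that the proteins are held in different places, and buildup of only one would suggest that its delivery is more sensitive to exocyst loss. If both knockdowns produce cytoplasmic accumulations that are scarce in controls and carry both labels well above chance, the two proteins accumulate in the same place, to a lateral resolution of roughly 250 nm.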